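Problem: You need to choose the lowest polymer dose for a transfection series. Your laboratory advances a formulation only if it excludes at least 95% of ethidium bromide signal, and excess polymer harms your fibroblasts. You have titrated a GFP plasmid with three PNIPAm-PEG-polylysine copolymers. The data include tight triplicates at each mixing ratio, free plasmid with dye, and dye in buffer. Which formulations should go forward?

Most people would subtract the dye-in-buffer value and pick the first dose that passes. That can advance a failing formulation, because these copolymers can quench ethidium by around 25% without DNA. A well that has fallen to the dye-only level may still hold accessible plasmid, and tight triplicates cannot expose the bias.

Repeat the titration with a DNA-free partner for each polymer at each dose, matching dye, buffer, incubation and heating. On one plate, read the samples (S), their partners (P), free plasmid with dye (D) and dye alone (B). Calculate exclusion as 100 − 100 × (S − P)/(D − B), check for a plateau, and only then apply your cutoff.

If D is five times B, quenching by a quarter inflates exclusion by about six points, so an apparent 99% would fail. The extent of quenching is not well established and may differ among your polymers, so measure it for each. Treat the shortlist as provisional until then, and confirm binding of your final choices by gel retardation.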